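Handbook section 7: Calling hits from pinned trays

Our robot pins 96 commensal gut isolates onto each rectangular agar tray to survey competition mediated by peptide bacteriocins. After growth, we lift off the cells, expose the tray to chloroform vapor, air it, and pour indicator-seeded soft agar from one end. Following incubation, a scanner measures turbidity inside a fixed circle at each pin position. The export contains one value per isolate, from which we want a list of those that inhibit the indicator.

The soft agar flows across many pin positions before it sets. A peptide that enters agar poorly can remain on the surface and apparently ride that flow, clearing the lawn far from its producer. The scanner credits whichever isolate lies underneath, so the export alone cannot identify hits.

1. Mark the footprints before lifting cells, pour consistently without swirling, and log the pouring point and direction. You will need these to trace clearing.
2. Open the full tray image. List cleared footprints, attached streaks, and detached patches separately. Fixed circles miss much of this, and real activity need not be round.
3. Follow streaks back toward possible producers. Label any isolate overlapped by a streak or patch unresolved, and never award a patch to the closest pin. An inactive isolate can lie beneath another's peptide.
4. Retest candidates on individual plates, with a producer-free plate alongside. If the origin is unclear, retest all isolates from that tray. This step matters most because it leaves only one possible producer. Inhibition must return, although its outline may change.
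5. Pour replicates from a different side. Streaks that turn with the flow support displacement, while similar gaps without a producer indicate faulty overlays. Where feasible, check that deleting the candidate gene reduces clearing and complementation restores it.
6. Report irregular clearing qualitatively, since its area partly reflects the pour. For potency, place about 5 µl of each peptide dilution on a set overlay, or titrate in broth. Include solvent alone, because even mild acid can inhibit growth.
7. Keep candidates that inhibit their own lawn, as real producers can do this.

Evidence for this movement is limited and inferred from plate patterns. No safe pin spacing is known, so skipping positions cannot replace step 4. Freely diffusing inhibitors should still form halos, and a streak does not prove that an inhibitor is a peptide.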